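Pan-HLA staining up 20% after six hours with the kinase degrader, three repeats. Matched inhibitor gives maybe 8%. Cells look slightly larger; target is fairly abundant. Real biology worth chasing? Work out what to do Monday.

It's worth one controlled experiment, but my first bet is cell size. A 10% increase in diameter gives about 20% more surface area, enough to explain the whole shift. A real increase could reflect signaling, stress or the kinase's own peptides. Peptide supply can limit surface class I, so rapidly degrading an abundant protein with a strong epitope can raise the allotype that presents it, though that's uncertain for an endogenous kinase in human cells. The inhibitor's 8% may be noise or a weaker size or signaling effect.

First thing Monday, I'll reopen the three existing runs, gate tightly on singlets, and compare HLA within narrow, matched forward scatter windows. If the gap disappears, size is the likely explanation. Scatter is only a rough proxy, so I'll also measure diameter on the cell counter in the new experiment.

Then I'll set up triplicate wells for six hours with vehicle, degrader, inhibitor at a dose giving comparable pathway suppression, and an inactive degrader analog that can't bind the ligase. If I don't have the analog, I'll compete with excess free ligase ligand and include that ligand alone. I'll stain for pan-HLA, viability and an unrelated surface protein such as CD29 or CD47, with a fluorescence-minus-one control for each treatment to catch autofluorescence. Spare wells will go for a blot of the target and a downstream phosphosite, plus frozen pellets for RNA. I'll skip proteasome inhibitor rescue, since it cuts class I peptide supply by itself.

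If HLA and the unrelated marker rise together with size, I'll drop it. If HLA rises selectively and the inactive analog looks like the inhibitor, I'll chase it with a 1, 3, 6 and 24 hour time course and qPCR for HLA-B, B2M, TAP1 and IFIT1 to look for a transcriptional or interferon response. I'll also stain allotypes separately where antibodies exist, since an early rise confined to one predicted to bind the kinase's peptides, with flat transcripts, would favor peptide supply. Target knockout cells would then test whether it's on target.

If what I really want to know is whether the kinase's own peptides are presented more, pan-HLA can't settle it, and I'll need immunopeptidomics or a specific T cell readout.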